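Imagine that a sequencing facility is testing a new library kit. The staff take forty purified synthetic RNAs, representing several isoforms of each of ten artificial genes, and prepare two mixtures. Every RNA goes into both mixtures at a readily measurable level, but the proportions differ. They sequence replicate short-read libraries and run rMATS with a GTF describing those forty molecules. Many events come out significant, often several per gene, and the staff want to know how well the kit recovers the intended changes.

A hasty reviewer would see so many calls in so few genes, blame the annotation, and prune it. That would throw away real events and make the kit look worse than it is.

Recall when that suspicion is deserved. Since rMATS takes its event templates from the annotation, listing isoforms that are missing from the sample can produce significant comparisons in which one path does not exist. A small P value cannot settle the matter, and each path needs its own evidence.

Now compare the file with the tubes. The GTF describes forty molecules, and all forty were pipetted into both mixtures. There are no absent isoforms to build templates from, and several calls per gene are natural when several isoforms change in proportion.

So we do the ordinary evaluation. Keep the GTF whole and apply the planned coverage and FDR thresholds. For each event, calculate the expected inclusion as the molar amount of RNAs following the inclusion path divided by the amount following either path. Then plot the measured differences between mixtures against the expected ones.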